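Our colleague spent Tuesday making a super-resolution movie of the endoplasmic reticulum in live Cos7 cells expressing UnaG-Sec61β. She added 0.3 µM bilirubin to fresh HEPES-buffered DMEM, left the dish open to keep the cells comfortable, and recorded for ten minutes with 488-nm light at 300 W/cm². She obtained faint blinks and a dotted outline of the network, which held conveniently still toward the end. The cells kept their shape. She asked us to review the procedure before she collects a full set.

These blinks arise when UnaG binds bilirubin, fluoresces until that bilirubin is photo-oxidized, and later binds a fresh molecule. Leaving the dish aerated therefore seems sensible, but it makes each flash end early, often before it can be detected. The still network is also a warning, because intense light can freeze cells that look intact.

She should repeat the experiment with an oxygen scavenger. The base is phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and 2% w/v glucose. Just before imaging, she should add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. Blinking will continue, with about fivefold slower off-switching and more photons per event. The mixture also protects Cos7 cells, which can survive over three hours after up to 15 minutes at her intensity.

She should use a generous volume and restore growth medium afterwards. Since survival does not establish normal physiology, she should follow illuminated and unilluminated cells for several hours, checking intracellular movement, shape and viability staining.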